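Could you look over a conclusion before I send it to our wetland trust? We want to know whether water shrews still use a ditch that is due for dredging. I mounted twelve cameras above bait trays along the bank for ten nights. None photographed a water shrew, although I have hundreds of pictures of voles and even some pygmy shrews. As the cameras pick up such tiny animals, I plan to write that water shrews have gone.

Pygmy shrews only prove that your cameras work. A resident species may rarely approach them: baited overhead white-flash cameras can detect Julia Creek dunnarts roughly a tenth as often as box traps. Findings elsewhere are mixed, so check your own animal.

Alternate your cameras with live traps where water shrews definitely live. For each method, divide independent water shrew detections by working trap-nights to get p. Report your survey's chance of finding them, 1 − (1 − p)^120, using the camera rate. If it is low, write "inconclusive" and resurvey with the better method.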